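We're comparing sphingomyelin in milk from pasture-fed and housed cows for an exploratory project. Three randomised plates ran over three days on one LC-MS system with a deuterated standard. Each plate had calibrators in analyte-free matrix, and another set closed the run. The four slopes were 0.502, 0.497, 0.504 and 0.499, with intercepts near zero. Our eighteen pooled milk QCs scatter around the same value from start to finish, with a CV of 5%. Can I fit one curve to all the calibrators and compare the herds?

Compare the slopes and QCs across the run before combining anything, and in your case that comparison supports a single curve. Over several days, a sphingolipid's area ratio can drift despite its deuterated standard. When it does, slopes move and QCs trend or jump, and each sample must be quantified from the curve closest in time. Your slopes span less than 2%, including the closing series, and the milk QCs stay level. There is no drift here worth correcting.

Go ahead with the combined fit, R = a + bC, where R is the area ratio and C is concentration, using 1/C weights. Apply the usual exploratory criteria to each contributing series: r² should exceed 0.99, and six or more standards should fall within 25% of nominal. Convert all samples with C = (R − a)/b and apply any dilution factor.

Your QC precision is comfortably inside the 25% discovery limit, so proceed to the herd comparison. List the four slopes and the QC CV in your methods to document the choice.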